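A yeast physiologist would expect longer feeding with labelled formate to give more strongly labelled metabolites. In non-growing cells with no other fuel, however, the label can peak and decline, probably because starving cells recycle old, unlabelled carbon. Any signal subject to turnover can fade while the experimenter waits.

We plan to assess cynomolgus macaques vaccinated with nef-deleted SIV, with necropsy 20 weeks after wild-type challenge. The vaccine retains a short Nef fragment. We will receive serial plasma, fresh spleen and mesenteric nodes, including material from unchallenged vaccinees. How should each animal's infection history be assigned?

Our harvest also follows a long wait. Challenge virus is the label, and immune clearance the turnover, so PCR alone may overstate protection. Yeast can simply be harvested earlier, whereas we must look for what infection leaves behind.

1. Run strain-specific PCR on plasma and tissues.
2. Stimulate node cells with overlapping Nef 15-mers, excluding the retained fragment, at 5 µg/ml for about 14 hours, with costimulation and a secretion inhibitor.
3. Measure T cell IFN-γ, TNF-α and IL-2, subtract medium-only values, and compare with unchallenged vaccinees.
4. Stain fixed spleen for wild-type Nef and score it blind.
5. List animals with reproducible traces but no challenge viraemia as probable controlled or cleared infections, separately from viraemic and wholly negative animals.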